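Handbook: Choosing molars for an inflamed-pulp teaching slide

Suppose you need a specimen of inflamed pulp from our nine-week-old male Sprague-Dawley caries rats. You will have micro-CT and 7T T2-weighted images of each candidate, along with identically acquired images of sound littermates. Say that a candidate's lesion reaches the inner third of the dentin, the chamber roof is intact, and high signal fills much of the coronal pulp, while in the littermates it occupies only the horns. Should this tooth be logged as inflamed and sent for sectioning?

Yes, the ordinary reading applies. Brightness misleads in young rats when it stops at the horn, since healthy horns are nearly always bright too. In this candidate it reaches well past the littermates' pattern, beneath a deep lesion that has not opened the pulp. That combination goes with increased numbers of inflammatory cells.

1. Record the lesion as deep and unexposed from the micro-CT. Taking the stage from a separate image keeps your impression of the pulp from influencing it. The intact roof also means that the darkening seen around exposures is not a concern for this specimen.

2. Copy the ages and MRI settings into the specimen log. A repetition time of 3500 ms, an echo time of 36 ms and 0.3 mm slices are suitable. What matters most is that the candidate and littermates share their settings, because the reading rests on that comparison.

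3. Save corresponding slices side by side and outline the bright coronal region. Its spread is the evidence, and the outline tells the histologist where to cut. Describe it in words, as this is a visual call with no validated cutoff or established accuracy figure.

4. Enter the region as inflamed. There is no need to support the entry with peak signal divided by deep masseter signal, since that ratio is not a dependable way to separate unexposed lesions from sound teeth.

5. Request CD43 and CD68 staining on the teaching sections. These stains let students see the inflammatory cells themselves. If the caption needs a severity grade, take it from the sections, since the scan serves to locate the inflammation.

Accept the tooth and send it for sectioning through the outlined region.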